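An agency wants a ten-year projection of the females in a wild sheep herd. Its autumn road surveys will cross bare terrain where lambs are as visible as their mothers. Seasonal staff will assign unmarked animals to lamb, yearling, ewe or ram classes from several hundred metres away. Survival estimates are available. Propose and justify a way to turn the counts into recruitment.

Model answer: Overlooked lambs are the usual concern, but here they are seen as readily as ewes.

The weakness lies in having to divide by a group whose membership is uncertain. A rate reproduces a total only when multiplied by the same kind of group that it was divided by.

Recorded ewes probably include a fluctuating share of male and female yearlings, even with a separate class available. Applying lambs per ewe to adults alone would then understate recruitment, and the error would compound over ten years.

Choose a denominator that survives the confusion: R = lambs / (ewes + all yearlings). Then calculate female lambs as 0.5 × R × (A + 2Y), where A and Y are modeled adult and yearling females at that same census. The half selects female lambs. Yearling females appear twice, although they do not breed, because R was diluted both by them and by a presumably equal number of males.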